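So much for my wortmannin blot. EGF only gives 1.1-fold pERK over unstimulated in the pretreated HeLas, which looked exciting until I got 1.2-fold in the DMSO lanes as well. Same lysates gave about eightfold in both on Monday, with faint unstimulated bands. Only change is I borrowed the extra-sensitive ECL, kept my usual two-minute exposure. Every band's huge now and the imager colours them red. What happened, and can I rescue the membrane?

You've saturated the detector, and the membrane is very likely fine. Red marks pixels at the imager's maximum, so the stimulated bands can't read any higher while the faint ones catch up, squashing eightfold towards one.

Rinse in TBST and reimage with a series from about 0.5 to 30 seconds, quantifying the longest exposure with no red pixels in the bands. If it's still too bright, wash three times for 10 minutes and apply your usual ECL. Keep the membrane wet, and don't use the current image, since adjusting contrast can't recover clipped signal.

If you see hollow bands or brown marks on the membrane, the reaction was too intense to quantify reliably, so rerun the lysates under Monday's conditions.

Expect about eightfold in both groups again, as EGF can activate ERK without PI3K. Probing for pAkt Ser473 will tell you whether the wortmannin worked.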